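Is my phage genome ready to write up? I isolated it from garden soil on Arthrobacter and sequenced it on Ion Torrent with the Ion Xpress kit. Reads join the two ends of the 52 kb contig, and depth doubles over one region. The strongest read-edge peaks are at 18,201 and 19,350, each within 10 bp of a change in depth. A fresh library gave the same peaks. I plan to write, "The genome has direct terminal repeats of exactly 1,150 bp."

"Exactly 1,150 bp" could understate the repeat and put a genome end in the wrong place. In these libraries, a convincing peak can lie some 75 bp inside the real terminus, even if its partner is correct. When terminal DNA fails to reach the reads, the depth change moves along with the peak, and remaking the library can reproduce the mistake.

Settle it with two run-off Sanger reactions directly on virion DNA. Put a leftward primer near 18,400 and a rightward primer near 19,150, and read well past both peaks. Find the extra, untemplated A where each trace loses about half its strength. One repeat copy has ended there, and the base just before the A is the true end. The repeat length is then right minus left plus one.

Until then, write, "The termini are approximate, and either may lie roughly 75 bp further out; the repeat is probably at least 1,150 bp." Support for that error size is sparse, so it is neither an upper limit nor a correction.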